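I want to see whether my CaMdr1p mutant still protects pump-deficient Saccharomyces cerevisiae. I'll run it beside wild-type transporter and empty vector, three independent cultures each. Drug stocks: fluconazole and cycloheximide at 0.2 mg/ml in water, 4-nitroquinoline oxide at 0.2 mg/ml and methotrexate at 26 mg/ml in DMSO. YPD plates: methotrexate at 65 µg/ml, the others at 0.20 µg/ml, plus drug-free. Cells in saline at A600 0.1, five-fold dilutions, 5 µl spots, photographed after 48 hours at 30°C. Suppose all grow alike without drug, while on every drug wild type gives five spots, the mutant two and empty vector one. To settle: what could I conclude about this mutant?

Let's start with what a spot assay relies on. It suits yeast that disperse evenly, grow comparably without drug and are inhibited at the chosen dose. We have ordinary budding yeast, matched inocula and equal drug-free growth. Roughly 5,000 to 10,000 cells in the first spot leaves about ten in the fifth, so the series spans a useful range.

We might worry that the doses are unsuitable. Fluconazole at 0.20 µg/ml would do little to ordinary laboratory yeast, and rich medium can blunt methotrexate by supplying products of folate metabolism. But our host lacks its pumps, and the controls answer the question directly. If any drug were too weak, empty vector would grow down the series. It gives one spot while wild type gives five, so every plate discriminates.

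Could the solvent be responsible? Methotrexate is diluted 400-fold, giving 0.25% DMSO, and nitroquinoline oxide 1,000-fold, giving 0.1%. Both are well below the few percent that usually impair yeast growth, and the two water-based drugs give the same pattern.

Then we ask how much the spots can tell us. The mutant is three dilution steps below wild type, nominally 125-fold, and one step above vector. Those steps describe growth at a single dose and do not translate into transport rates. One step is also near the assay's resolution, although seeing it across three cultures and four drugs argues for a small real effect.

We can conclude that the mutant has lost most of its ability to protect against all four drugs, while probably retaining slight activity. The defect is broad, with no sign of altered drug selectivity at these doses. The plates do not say whether it comes from impaired transport or less protein at the surface, which would take an expression and localisation check.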